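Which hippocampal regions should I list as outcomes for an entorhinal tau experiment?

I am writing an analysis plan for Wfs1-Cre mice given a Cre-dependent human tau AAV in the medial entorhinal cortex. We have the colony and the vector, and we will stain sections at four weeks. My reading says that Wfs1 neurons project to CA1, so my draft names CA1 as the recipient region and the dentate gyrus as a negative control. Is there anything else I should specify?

Specify the injection depth, and tie your prediction to it. At AP −4.85 and ML +3.45 mm from bregma, DV −3.3 should put tau in CA1 and the subiculum, with little in the dentate. At DV −3.7, expect dentate tau and weaker CA1 labeling. The projection pattern you read about predicts spread only for dorsal injections, so your negative control could turn positive while Cre works perfectly.

These expectations assume 700 nl of AAV2/6-Flex-P301L tau at about 3 × 10^11 genome copies per ml. Support for the depth effect is thin, so first try both depths with a Cre-dependent reporter and see where the axons terminate. Repeat that check if you change age, volume or serotype.

In the plan, make both subfields outcomes. Count somata with at least twice the human tau signal of negative neurons in the same image, divide by subfield area, and report CA1 minus dentate density per mouse. Have someone blind to those counts classify each injection by its center and ventral extent, and never pool dorsal with ventral placements.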